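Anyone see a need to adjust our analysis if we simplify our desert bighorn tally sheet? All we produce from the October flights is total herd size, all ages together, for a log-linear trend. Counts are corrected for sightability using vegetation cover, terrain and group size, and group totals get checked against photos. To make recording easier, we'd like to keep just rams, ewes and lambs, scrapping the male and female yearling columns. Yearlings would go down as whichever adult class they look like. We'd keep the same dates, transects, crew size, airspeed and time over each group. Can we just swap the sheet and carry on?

A yearling entered as a ram or ewe still adds one animal to its group, and the group total is what feeds your estimate. Some young males will probably be recorded as ewes, but that only moves animals between columns that you then sum. It would affect ram-to-ewe and lamb-to-ewe ratios, and dropping the columns gives up a direct index of yearling recruitment. None of those is something you produce from these flights.

The sightability correction could carry the change into the total if it used age or sex composition. Yours uses vegetation cover, terrain and group size, all of which are the same however the animals are labeled. A group of eight on an open slope receives the same correction whether or not two of them are called yearlings, so the existing model needs no recalibration.

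A simpler sheet could also create an artificial step in the trend if it changed the search effort, for example by shortening circling and leaving fewer chances to spot a partly hidden sheep. You are holding time over each group constant, along with dates, transects, crew size and airspeed, which leaves little room for that. Observers might make slightly fewer tally errors, but group totals are already checked against photos. There is also little reason for yearlings to be omitted for lack of a column, since you have specified where they go. The old and new counts therefore measure the same quantity, and an overlap survey or a method term in the regression would cost effort or precision with no identifiable bias to correct.

Swap the sheet and carry on with the same sightability correction and log-linear trend.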